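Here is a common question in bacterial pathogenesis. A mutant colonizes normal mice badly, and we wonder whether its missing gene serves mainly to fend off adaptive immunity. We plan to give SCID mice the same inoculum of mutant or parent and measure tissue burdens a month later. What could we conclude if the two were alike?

We could conclude little yet, because that inoculum may be hiding a defect. On admittedly slender evidence, Borrelia burgdorferi lacking DbpA and DbpB ties with its parent in SCID mice around 10^4 organisms but loses around 10^3. Other mutants may or may not follow suit. So first try both strains in small SCID groups at your usual dose and tenfold less, seeking reliable parental infection with clearly fewer mutants. Keep the usual dose if both separate them, and take the lower if only it does. Otherwise, approach the parent's infectious threshold before crediting immunity.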